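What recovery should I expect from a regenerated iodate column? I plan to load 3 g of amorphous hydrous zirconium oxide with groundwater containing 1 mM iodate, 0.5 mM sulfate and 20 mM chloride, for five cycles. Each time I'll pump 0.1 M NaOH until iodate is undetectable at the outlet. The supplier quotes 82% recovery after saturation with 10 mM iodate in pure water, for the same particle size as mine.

People often blame low recovery on too little eluent, but you're continuing until nothing more emerges, so volume won't limit you.

The detail to question is the solution behind the quoted figure. A recovery sounds like a property of a product, yet it reflects where the solute settled during loading. A plentiful solute with no opposition can occupy positions that it rarely gains when it is scarcer and has competition.

The supplier's iodate was ten times as concentrated as yours and had the surface to itself. Yours comes with sulfate, which matters even at 0.5 mM, whereas the more abundant chloride competes weakly. Adopting 82% would understate your recovery, and you might mistake a correct result near 100% for an assay fault.

Expect a smaller load, around 0.1–0.4 mmol/g, and nearly complete release, though the first cycle may fall short. The iodate that NaOH can't remove is no constant of this oxide, whether expressed as a fraction or per gram. It largely goes away under loading like yours. Sulfate probably takes some of the irreversible sites, but its effect hasn't been separated from that of dilution.

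To get your own figure, keep loading until the effluent settles at the feed value, and count any overshoot as negative uptake. Rinse briefly, strip, and divide the iodate released by the net amount bound. Between cycles, rinse and pass 0.1 M HCl until inlet and outlet pH agree. Report cycle one apart from the other four.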